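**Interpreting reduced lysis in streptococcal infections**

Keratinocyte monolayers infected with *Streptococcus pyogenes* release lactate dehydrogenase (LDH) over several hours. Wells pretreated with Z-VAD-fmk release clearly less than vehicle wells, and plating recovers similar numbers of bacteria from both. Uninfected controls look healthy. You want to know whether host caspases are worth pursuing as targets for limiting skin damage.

**Possible cause:** The drug may be blocking a bacterial enzyme. Z-VAD-fmk inhibits staphopain A, a *Staphylococcus aureus* cysteine protease that promotes apoptosis-like epithelial death. Early bacterial growth does not need that enzyme, so plating would miss its inhibition. *S. pyogenes* also secretes a cysteine protease, SpeB, but test for cross-inhibition before assuming it.

**What to do:**

1. Titrate Z-VAD-fmk against purified SpeB with a fluorogenic substrate, spanning your working dose. Include vehicle, no-enzyme and E-64 controls.
2. Compare drug and vehicle using wild-type, SpeB-deficient and complemented strains. Keep sampling until the mutant causes measurable lysis.
3. Subtract matched uninfected readings, then calculate protection as 1 − (drug LDH / vehicle LDH). Protection that survives loss of SpeB implies another target. Protection that disappears fits either SpeB inhibition or caspases acting downstream.
4. Test caspase knockout cells, and image whether caspase activation precedes rupture.

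**In the meantime:** Report the LDH reduction without calling the death caspase-dependent. Inhibition of purified enzyme alone cannot tell you how much protection it explains in cells.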